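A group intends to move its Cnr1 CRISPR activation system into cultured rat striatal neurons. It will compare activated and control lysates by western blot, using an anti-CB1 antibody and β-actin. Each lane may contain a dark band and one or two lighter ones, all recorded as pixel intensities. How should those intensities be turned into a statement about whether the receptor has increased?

Measure every band on its own, for the following reason. Within the linear range, band i gives a signal Sᵢ = kᵢ × Aᵢ × L, where k is detection efficiency, A is abundance and L is the amount loaded. Dividing by actin removes L. Dividing by the same band's control mean removes k and leaves its fold change, Fᵢ.

A summed measurement instead gives ΣwᵢFᵢ, where wᵢ is each band's share of the control signal. A band with a 10% share that quadruples while the rest stay constant therefore gives just 1.3. The darkest band alone would give 1.0.

Such unequal responses occur in activated mouse cultures, where the Immunogenes antibody's minor 45 kDa band rises and its major 33 kDa band does not clearly move. Findings vary by lab and are not established for rat, but checking is cheap.

Confirm the mRNA rise, locate each band's linear range with twofold dilutions, and report every Fᵢ by mass. If the values agree, quantify normally. If none rises, try another antibody. If only one rises, confirm it with a second antibody or a functional assay.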